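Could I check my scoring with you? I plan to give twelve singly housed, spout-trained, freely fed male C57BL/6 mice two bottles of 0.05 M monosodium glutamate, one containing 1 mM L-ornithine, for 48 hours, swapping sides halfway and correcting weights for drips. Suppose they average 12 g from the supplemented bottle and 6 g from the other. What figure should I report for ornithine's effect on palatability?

The obvious score is supplemented intake over total intake, so 12 out of 18 g, or 67%, against 50% for indifference.

What gives me pause is that 48 hours is long enough for mice to learn from what a drink does after they swallow it. For that to explain the preference, though, the ornithine would have to be a noticeable dose. Twelve millilitres at 1 mM is 12 micromoles, about 1.6 mg over two days. Ordinary chow supplies very roughly 500 micromoles of arginine in that time, a good share of which becomes ornithine, so this is a small addition for a well-fed mouse. Glutamate and sodium are fifty times more concentrated and identical in both bottles. That leaves very little for the gut to tell apart, and your side swap handles position habits.

The palatability reading holds. Calculate the ratio for each mouse, test the twelve values against 50%, and report the mean with its confidence interval: about a 67% preference for glutamate with ornithine over glutamate alone.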